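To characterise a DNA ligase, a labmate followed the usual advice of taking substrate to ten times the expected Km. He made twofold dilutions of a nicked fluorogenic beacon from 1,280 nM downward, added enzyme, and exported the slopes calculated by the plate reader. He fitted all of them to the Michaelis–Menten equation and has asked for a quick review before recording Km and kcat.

The main weakness is the concentration range. A beacon can stop reporting promptly before the ligase saturates, so the upper wells may give falsely low slopes. Fitting them should bias both constants downward, while adding an inhibition term can produce a meaningless Ki. He should repeat the measurement as follows.

1. Put most wells below the likely ceiling. For a Km a little above 100 nM, use 11, 22, 45, 75, 110, 150, 190 and 225 nM in triplicate. Use saturating ATP and about 1 nM ligase, or less if the lowest wells deplete quickly.
2. Include 300, 600 and 1,200 nM as diagnostics. Evidence for a ceiling around 300 nM is narrow and the cause is unsettled, so he must locate his own.
3. Calibrate with dilutions of nicked and sealed beacon, making the latter with one continuous strand replacing the two short ones. Subtract the nicked slope from the sealed slope to obtain the conversion factor.
4. Read the raw traces, and set a cutoff safely below any concentration showing a lag or falling rate.
5. Test any downturn with fluorescently end-labelled, quencher-free substrate over the full range under matching conditions. Stop early, run a urea gel, and multiply fraction ligated by substrate concentration, because saturation alone lowers the fraction. Consider inhibition only if gel rates fall too. High wells that show no lag and agree with the gel can stay.
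6. Divide valid initial slopes by the conversion factor, fit v = Vmax[S]/(Km + [S]), and take kcat = Vmax/[E]. State which concentrations were excluded and why.
7. Refit without the highest retained concentration to check stability. If Km approaches or exceeds the ceiling, switch to gel time courses.

He should expect modest precision, with Km uncertain by perhaps a third. Reaching only twice Km leaves kcat extrapolated, but delayed traces cannot supply the missing plateau.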